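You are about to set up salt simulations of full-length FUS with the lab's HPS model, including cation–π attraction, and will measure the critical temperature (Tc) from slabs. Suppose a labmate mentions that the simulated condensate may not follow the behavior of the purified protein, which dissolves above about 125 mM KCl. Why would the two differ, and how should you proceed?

In this model, the Tc of full-length FUS barely depends on the standard Coulomb term. Taking the term out produces no statistically detectable shift, and making it twice as strong achieves little. The reason for the mismatch with real FUS is unsettled. The model may give charges too little weight, or real salt may act through things it leaves out, such as ion binding or screening of cation–π contacts. You can use the following procedure without resolving that question.

1. **Confirm which system you have.** The insensitivity is established for full-length FUS at one cation–π strength and low-salt screening. If you change the strength or the protein, compare replicate slabs with and without the Coulomb term. Start from the standard weight if removal clearly lowers Tc, and from a fourfold weight if it changes nothing.

2. **Retain cation–π attraction.** Plain HPS ranks the prion-like domain, residues 1–163, above full-length FUS in Tc, which reverses the experimental order.

3. **Quadruple the Coulomb term for low salt.** This is the essential step, because it makes Tc respond when electrostatics are reduced. Set χ = 4 in U = U_HPS + U_cation–π + χU_DH, where U_DH is the Debye–Hückel energy. Tc will be about 4% higher, and the full protein will remain above its prion-like domain.

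4. **Hold the screening length fixed.** The recipe scales the prefactor alone, and the accuracy of a screening-length scan at χ = 4 is unproven.

5. **Use χ = 2 for intermediate salt.** At a model temperature of 400 K, the reference is only just below Tc, so this reduction dissolves it. Any slight loss of attraction could do the same, so the melting does not settle the cause.

6. **Use χ = 1 with 10% more hydrophobic attraction for high salt.** Include the cation–π pairs in the increase. This mimics the return of real condensates above 1.5 M.

7. **Record conditions by their parameters.** Because the settings are not calibrated to molarity, file each run under its χ and hydrophobic scaling, with χ = 4 as the reference.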